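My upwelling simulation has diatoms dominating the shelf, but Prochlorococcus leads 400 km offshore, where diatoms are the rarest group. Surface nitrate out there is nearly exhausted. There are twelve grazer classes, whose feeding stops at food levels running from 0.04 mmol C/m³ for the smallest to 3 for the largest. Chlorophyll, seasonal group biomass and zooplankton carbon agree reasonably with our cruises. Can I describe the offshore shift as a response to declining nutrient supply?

Small cells generally compete best for scarce nutrients, so their modeled abundance depends heavily on whether grazers can keep them in check. Their dominance becomes suspect when all grazers share one low-prey refuge, which can hand them even the nutrient-rich coast while chlorophyll remains believable.

Your feeding thresholds already rise with grazer size. The smallest grazers go on eating at very low food levels, so that source of excess protection is absent. You also have diatoms on the shelf and support from measured group biomass. Yes, the usual interpretation is appropriate, and you can keep the grazing formulation as it is.

Plot nitrate supply, each group's nutrient limitation term and its share of carbon against distance from shore. Overlay the cruise observations for the matching seasons, and report where dominance changes hands in both the model and the data. List the grazing parameters in your methods as you normally would. Then describe the pattern as the expected transition from diatoms in freshly upwelled water to picoplankton in depleted water.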